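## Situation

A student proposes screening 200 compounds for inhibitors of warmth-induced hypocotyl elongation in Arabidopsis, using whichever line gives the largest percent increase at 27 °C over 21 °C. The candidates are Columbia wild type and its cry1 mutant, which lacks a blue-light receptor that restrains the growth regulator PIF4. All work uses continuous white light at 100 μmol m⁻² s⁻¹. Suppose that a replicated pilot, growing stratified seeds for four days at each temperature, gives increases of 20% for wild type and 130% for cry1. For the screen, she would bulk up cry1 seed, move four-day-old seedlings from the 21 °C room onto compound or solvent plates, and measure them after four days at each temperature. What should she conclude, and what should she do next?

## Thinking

The pilot favors cry1 by a wide margin, and the direction makes sense, since removing a restraint on PIF4 should free the response to warmth in white light. The question is whether that advantage will reach the screen.

The mutation would hide compounds that act through CRY1 itself, but inhibitors of PIF4, auxin signaling and wall expansion should remain detectable. That narrows the screen without defeating it. Solvent and transfer injury could also slow growth, but the solvent plates share both, and the 21 °C arm helps expose general growth inhibitors.

The four days before transfer do more than provide seedlings large enough to handle. They also use up part of the hypocotyl's growth. From general knowledge of Arabidopsis, this organ lengthens mainly by expanding a nearly fixed set of cells, largely within the first week. The pilot applied warmth from germination, whereas the screen applies it from day four to day eight. Because cry1 elongates more even at 21 °C, it will arrive taller and possibly with less capacity left. Its existing length also enters the denominator. For illustration, a seedling that arrives at 4 mm and adds 1 mm in the cool or 2.3 mm in the warm retains a 130% increase in new growth, yet finishes only 26% longer.

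Wild type, held short by blue light, might keep more growth in reserve. The gap could therefore shrink or even reverse. Reversal is only a risk, but the pilot never observed the relevant days, and a weak response would leave 200 compounds with little to inhibit.

She can confidently conclude that cry1 responds more when warmed from germination, but she has not yet identified the better screening line. Before bulking seed, she should compare both lines on the exact screening schedule, including transfer to solvent plates, recording length at transfer and four days later. The screen should use whichever line then gives the larger reproducible response. If neither responds usefully, treatment should move earlier, into the period the pilot supports.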